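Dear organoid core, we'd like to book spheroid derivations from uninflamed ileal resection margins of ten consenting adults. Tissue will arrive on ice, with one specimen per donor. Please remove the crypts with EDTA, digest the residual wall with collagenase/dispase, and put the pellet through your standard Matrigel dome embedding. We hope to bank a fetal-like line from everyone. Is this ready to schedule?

Thank you for the details. Our standard method was designed for crypts, and you are asking us to use it on a different fraction, which would be sealed in matrix before it could adhere to anything. A method can suit one fraction and leave another largely inactive, in this case possibly because the cells need to spread before they divide.

Adult mouse small intestinal wall, digested and embedded like this, produces spheroids from only a third or so of animals. We don't know that human tissue shares the problem, or that it makes these spheroids at all. Still, we could use up irreplaceable specimens and wrongly attribute the blanks to the patients.

In mice, most or all animals become productive when the cells adhere to set gel before being overlaid. We suggest booking three donors first and halving each digest. One half would go into domes. The other would sit in liquid growth medium on set Matrigel for an hour at 37°C, then have the liquid removed and a gel layer added. With feeding kept the same, we would use whichever format establishes more reliably for the remaining seven.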